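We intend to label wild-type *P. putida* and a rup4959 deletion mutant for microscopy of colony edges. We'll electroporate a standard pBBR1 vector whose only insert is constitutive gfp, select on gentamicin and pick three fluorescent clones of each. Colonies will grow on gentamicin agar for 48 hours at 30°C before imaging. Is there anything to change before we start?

Plasmid loss during colony growth is the usual worry, and you have addressed it by keeping selection in the imaging plates.

You are also comparing morphology after introducing a plasmid, which can mislead if the morphology depends on cargo that breaks while resistance survives. That is the concern with pBBR1 plasmids carrying rup4959: electroporation reportedly rearranges them, so smooth colonies may be wrongly blamed on a mutation, and mating is preferred.

In your experiment, though, rup4959 is simply the chromosomal gene being studied. The plasmid is an ordinary fluorescent label with no cyclase activity to lose, and electroporation remains a sound way to deliver such plasmids. Go ahead as written. Pulse the washed cells, let them recover in LB at 30°C, plate on gentamicin and image your three clones of each strain.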